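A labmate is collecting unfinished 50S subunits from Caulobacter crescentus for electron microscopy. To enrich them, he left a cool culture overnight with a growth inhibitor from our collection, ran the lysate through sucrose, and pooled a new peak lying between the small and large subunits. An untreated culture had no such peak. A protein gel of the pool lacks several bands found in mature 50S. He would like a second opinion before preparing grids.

He should wait, because he may have purified broken ribosomes. Degradation could explain both the slower sedimentation and the missing bands. Even a wall-directed drug can create such a peak: E. coli kept in vancomycin for about a doubling at 15°C can acquire one near 40S, perhaps as cells lyse. That rests on little evidence, so he must check Caulobacter himself.

The priority is an earlier harvest. After measuring inhibitory concentrations and doubling time at his temperature, he should add [14C]-uridine with the inhibitor and profile counts and A260 at roughly 1%, 15% and 100% of a doubling. Vehicle, a translation inhibitor and a wall inhibitor active against his strain belong at every point. Dropping turbidity, escaping RNA or a wall-control peak means choosing an earlier sample.

That material deserves grids if it is rich in 23S rRNA, has more immature 5′ ends than equivalent vehicle fractions, and carries assembly factors. Its label should also enter mature subunits after washout into 1000-fold excess unlabeled uridine, with vehicle cells chased for comparison.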